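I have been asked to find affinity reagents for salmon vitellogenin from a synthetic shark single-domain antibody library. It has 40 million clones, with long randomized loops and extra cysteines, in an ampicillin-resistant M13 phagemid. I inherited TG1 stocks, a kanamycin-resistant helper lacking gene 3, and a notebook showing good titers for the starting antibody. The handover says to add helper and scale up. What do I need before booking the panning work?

A parent clone's titer does not predict its library's titer, which can be several logs lower after superinfection. Some of my variants may harm E. coli, and their phagemids might spread to other producers through F pili. That explanation is unproven, and the evidence covers few scaffolds, so I should test my own material.

I will superinfect the parent, the library and a half-and-half mixture. If the mixture gives far less than half the parent yield, the library is suppressing its neighbors. If the library packages well, I can follow the handover.

If it packages poorly, the essential change is to produce phage in cells without pili. Helper cannot infect those, so I will transform DH5alpha with helper DNA, select on kanamycin and make the cells electrocompetent. Meanwhile, I will grow the TG1 library without helper and purify its plasmid, then electroporate that pool into the new cells.

This transfer is my bottleneck. With equal clone abundance, retention is 1 − exp(−T/N) for T transformants and N clones. I need 120 million transformants to keep about 95%.

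After recovery, the cells go into a non-baffled flask overnight at 32°C with 50 µg/mL ampicillin and 70 µg/mL kanamycin. I will pellet them and titer the supernatant on TG1, looking for 10^10 to 10^11 ampicillin-resistant units per mL. Kanamycin-resistant units, representing packaged helper, should be over 1,000-fold rarer.

Copies per clone equal titer × volume / N, so 2 mL would give me 500 to 5,000. I can buffer and block that supernatant and pan directly, skipping PEG as a precaution against aggregates.

Each round's output goes into TG1 for recovery, followed by plasmid purification and another electroporation into the helper-carrying DH5alpha. I will also sequence the pool on both sides of packaging and check display separately, since plentiful particles need not carry folded antibodies.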